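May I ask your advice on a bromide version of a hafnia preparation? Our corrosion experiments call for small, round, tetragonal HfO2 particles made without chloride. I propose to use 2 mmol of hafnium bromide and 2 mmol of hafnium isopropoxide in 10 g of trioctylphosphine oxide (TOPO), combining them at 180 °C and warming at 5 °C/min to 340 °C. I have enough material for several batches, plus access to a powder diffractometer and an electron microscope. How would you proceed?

Make two batches that differ in when the powder goes in. With hafnium chloride and isopropoxide in TOPO, your schedule gives monoclinic rods, whereas addition at 340 °C gives dots of about 4 nm whose diffraction indicates the tetragonal phase. That contrast is not established for the bromide, but if it carries over, your plan would deliver the wrong shape and phase.

1. In a glovebox, prepare two portions of mixed powder, each with 2 mmol of bromide and 2 mmol of isopropoxide from the same bottles. Seal them in glass transfer vessels.
2. For each run, degas 10 g of TOPO from one lot under vacuum at 120 °C for an hour in a 100 mL three-neck flask. Switch to argon and log the temperature of the liquid throughout.
3. Run the first batch as you proposed.
4. For the second, heat the TOPO to 340 °C before tipping in the powder against an argon counterflow, with vigorous stirring. Work behind a shield in a fume hood, as flammable, corrosive vapors can be released suddenly.
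5. Hold both at 340 °C for the same time. Begin with two hours and follow progress with aliquots.
6. Cool to about 80 °C, wash with acetone and centrifuge.
7. Determine phase by powder X-ray diffraction and shape by low-dose microscopy. High-resolution imaging can turn hafnia dots monoclinic and so mislead you about a good batch. If you must distinguish tetragonal from cubic, try Raman spectroscopy or pair distribution analysis.

Should both runs give monoclinic rods, check the TOPO quality and look in the log for a dip on addition. After that, the first thing to try is addition at 390 °C. Should both give dots free of monoclinic peaks, stay with the simpler ramp. If only the hot addition gives such dots, make it your procedure.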